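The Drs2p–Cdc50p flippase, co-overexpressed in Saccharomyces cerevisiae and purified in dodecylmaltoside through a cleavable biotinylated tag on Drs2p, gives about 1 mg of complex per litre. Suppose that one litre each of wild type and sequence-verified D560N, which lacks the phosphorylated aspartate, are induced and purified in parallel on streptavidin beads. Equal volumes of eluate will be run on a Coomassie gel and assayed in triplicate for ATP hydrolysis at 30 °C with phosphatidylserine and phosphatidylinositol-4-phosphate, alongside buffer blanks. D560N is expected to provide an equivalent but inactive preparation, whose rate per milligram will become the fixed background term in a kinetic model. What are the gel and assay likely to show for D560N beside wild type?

The gel registers the protein in a volume of eluate, while the assay registers ATP hydrolysis by any enzyme in that volume. D560N cannot form the phosphoenzyme, so its own turnover should be negligible. Buffer blanks remove spontaneous hydrolysis and reagent phosphate, leaving mainly the activity of co-purifying yeast enzymes. After one affinity step some is expected, even from proteins too scarce to stain.

The mutant's rate per milligram is therefore contaminant activity divided by a mass consisting largely of something else. It transfers to wild type only if both preparations carry the same contamination per milligram.

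Parallel handling of equal cultures on equal amounts of beads should give roughly similar carry-over per volume. However, neither that nor sequence verification ensures equal recovery of flippase. Asp560 lies at the centre of the phosphorylation domain, and replacing it removes a charge and denies the pump its phosphorylated conformations throughout expression. Because Cdc50p is a partner in the transport cycle, its binding can depend on those conformations. It is also needed for Drs2p to leave the endoplasmic reticulum, and it is recovered only through the tag on Drs2p. Weaker association or poorer folding could thus reduce both bands, with further loss of Cdc50p during detergent washes. The mutant might escape these effects, but there is more reason to expect a loss than a gain.

Such a loss would matter. If contaminants supplied 20% of wild-type hydrolysis and the mutant yielded a third as much protein, its rate per milligram would be 60% of the wild-type value. Subtracting this would halve the inferred flippase activity, although the mutant was entirely inactive. Triplicate assays would simply reproduce the bias.

The likely result is a fainter Drs2p band for D560N, with less Cdc50p and relatively more prominent contaminants, although the size of any shortfall remains to be measured. Hydrolysis should be below wild type per volume but above the blank, and may look disproportionately high per milligram. That rate should not become the fixed background term. Background should instead be estimated per volume of matched eluate, and the net wild-type rate then divided by its measured Drs2p content.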